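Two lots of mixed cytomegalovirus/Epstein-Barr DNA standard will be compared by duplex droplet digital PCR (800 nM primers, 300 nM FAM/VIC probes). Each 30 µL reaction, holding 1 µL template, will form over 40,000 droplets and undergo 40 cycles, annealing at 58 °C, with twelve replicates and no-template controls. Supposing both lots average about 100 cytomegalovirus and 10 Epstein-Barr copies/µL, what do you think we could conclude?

Both lots pass through the same assay, so errors in assumed droplet volume or pipette calibration should cancel in their ratio. What would not cancel is a property belonging to one lot alone.

One candidate is a difference in buffer or stabiliser that inhibits amplification. However, the template is diluted thirtyfold, and an endpoint count tolerates moderate losses of efficiency. Inhibition would have to push positive droplets below threshold, which would normally show as reduced amplitude or intermediate droplets. Another candidate is the state of the DNA, since breaks within the amplicon or linked copies lower the count. To create false agreement, either effect would have to offset a real concentration difference almost exactly for both viruses. That is unlikely for two lots of the same standard.

Sampling error does not cancel either. Taking the figures as concentrations in the standards, each reaction receives about 100 cytomegalovirus and 10 Epstein-Barr copies. Among 40,000 droplets, these almost never share a droplet, so precision depends on the number of molecules counted. Twelve replicates give about 1,200 and 120 copies per lot, with Poisson errors of roughly 3% and 9%. The ratio between lots then has a 95% uncertainty of roughly 8% for cytomegalovirus and 25 to 30% for Epstein-Barr, slightly more with pipetting error and unread volume. If the figures instead refer to the reaction mixture, counts are thirty times higher and the limits tighter.

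Provided the no-template controls are clean and the clusters well separated, the lots can be concluded to contain matching concentrations of amplifiable target in this assay, to within roughly 10% for cytomegalovirus and 30% for Epstein-Barr. Each ratio should be reported with its confidence interval. More template would be needed only if the Epstein-Barr acceptance limit is tighter than that.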